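The crystal violet assay is meant to measure how much biofilm bacteria build. It sums stain from a ring at the liquid surface and a film on the well's floor. When oxygen-free respiration boosts chiefly the floor, a thick ring can obscure the gain, so the regions are scored separately. Sums conceal changes in their minor components.

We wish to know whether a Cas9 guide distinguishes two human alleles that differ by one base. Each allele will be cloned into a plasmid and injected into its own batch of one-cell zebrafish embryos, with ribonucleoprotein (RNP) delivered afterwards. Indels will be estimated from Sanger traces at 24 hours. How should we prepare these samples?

Editing takes place mainly in nuclei, the counterpart of the floor, while plasmid elsewhere contributes signal as the ring does. Both alleles would read low in a combined extract. Modest editing of the mismatched allele could vanish altogether, making a promiscuous guide appear selective.

Because plasmid in the cytoplasm probably stays largely intact, a negative result from whole embryos is unsafe. Give both batches 10 pg of plasmid and about 3 fmol of RNP, double the amount used on genomic targets. Homogenise twenty embryos from each in ice-cold buffer, pellet at 10,000 × g, and clean the nuclei with two passages through a 1 M sucrose cushion. Extract DNA only from the final pellets, and compare the alleles using backbone primers and TIDE trace analysis.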